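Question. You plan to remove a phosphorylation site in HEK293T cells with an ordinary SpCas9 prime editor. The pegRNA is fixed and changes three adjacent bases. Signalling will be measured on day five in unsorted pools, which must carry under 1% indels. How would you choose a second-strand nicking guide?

Model answer. Any search begins by defining which candidates are eligible. A definition drawn from typical successes silently excludes unusual ones, as when glycopeptide software drops correctly identified sugars because its database doesn't list them.

Here the customary definition is an NGG PAM. Edit-specific (PE3b) guides limit indels by nicking mostly after editing, but must overlap the edit, where NGG is often missing. We could then settle needlessly for a PE3 guide, which also nicks unedited DNA.

SpCas9 happens to recognise NAG weakly, and limited evidence shows that this can give a useful nick. I would scan the edited sequence, opposite the pegRNA protospacer, for both PAMs and test PE3b candidates first. After sequencing replicates with untreated and pegRNA-only controls, I would take the best editing-to-indel ratio among guides that beat the pegRNA alone and stay under 1%.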